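A brain pharmacologist would naturally assume that a day is ample for β-galactosidase to reach neurons, since cultured cells absorb it in hours. Yet after injection into mouse brain ventricles, I read, hippocampal neurons need about two days to stain, possibly owing to slow transport.

Toxoplasma parasites mislead similarly. Survival is counted from the holes they clear in a cell layer, but some mutants grow so slowly under atovaquone that holes take about twelve days instead of seven. Both routines confuse "not yet" with "never".

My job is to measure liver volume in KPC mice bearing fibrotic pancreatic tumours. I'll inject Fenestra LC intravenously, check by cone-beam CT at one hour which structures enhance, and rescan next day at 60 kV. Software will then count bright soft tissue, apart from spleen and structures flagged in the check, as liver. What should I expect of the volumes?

My check treats whatever is dark early as dark for good, so any latecomer escapes it. Vessels will be flagged, while the tumour, like the unstained neurons or the intact cell layer, will pass as negative. I should expect inflated liver volumes.

That's because Fenestra LC accumulates in these tumours despite their poor blood supply. By 24 hours, parts are roughly as bright as liver. The mechanism is unknown, and the evidence too thin to size my error. Waiting a few more days is no cure here, since contrast is still detectable at six.

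I'll identify the tumour on the 24-hour scan by shape and position, confirm it by ultrasound, and exclude the whole mass before counting.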